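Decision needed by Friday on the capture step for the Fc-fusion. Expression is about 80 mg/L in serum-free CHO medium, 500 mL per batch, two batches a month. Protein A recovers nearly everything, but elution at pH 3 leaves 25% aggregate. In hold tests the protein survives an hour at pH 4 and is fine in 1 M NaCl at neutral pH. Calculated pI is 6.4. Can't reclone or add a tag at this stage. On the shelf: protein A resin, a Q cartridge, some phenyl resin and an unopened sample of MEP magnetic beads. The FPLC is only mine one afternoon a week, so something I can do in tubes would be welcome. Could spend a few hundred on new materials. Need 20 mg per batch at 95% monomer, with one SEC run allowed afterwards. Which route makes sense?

I'd keep protein A and elute it more gently. You start with 40 mg and need half, so its recovery and purity are worth keeping, and it works well in tubes.

Before Friday, load small resin aliquots and compare 0.5 to 1 M arginine at pH 4.0 and 4.3 with a commercial near-neutral, high-salt gentle elution buffer. Both fit your budget. Arginine is my first choice, since it helps release Fc at milder pH and suppresses aggregation. Your NaCl result is encouraging for the neutral buffer, but doesn't guarantee tolerance. Wash with Tris-buffered saline beforehand, because phosphate can precipitate with it. Look for at least 80% recovery and 90% monomer by analytical SEC.

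For each batch, mix clarified medium with 3 to 4 mL of resin overnight in the cold, collect it in a gravity column and wash. Elute in single column volumes into enough 1 M Tris, pH 8.5, to neutralize immediately. Concentrate to under 5 mL for a 120 mL Superdex 200 column or equivalent. With 80% recovery at capture and 75% at SEC, you'd have 24 mg.

If neither eluent works, try pH 3.5 to 3.7 with arginine and immediate neutralization. The acid-free fallback is Q at pH 8 on diluted medium, followed by phenyl, but that takes more development. I'd leave the MEP unopened, since it is less selective and a sample is unlikely to hold 40 mg.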